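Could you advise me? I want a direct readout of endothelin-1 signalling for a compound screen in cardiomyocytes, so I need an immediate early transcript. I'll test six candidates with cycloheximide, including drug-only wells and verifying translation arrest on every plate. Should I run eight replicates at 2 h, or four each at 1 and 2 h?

A leaky block is the usual fear, but your verification covers that. What concerns me is judging a changing response by its finish, since groups that separate early can converge. Insect larval feeds can differ greatly in temperature midway through rearing and still match at harvest.

Your drug-treated cells can catch up too, probably through stress kinases and missing feedback repressors. You could end up choosing a readout that also reports compounds' effects on translation.

Split the replicates. Resistance at 2 h cannot establish immediate early status, even with quiet drug-only wells, because some such transcripts are inhibited by 20–80% at 1 h and are probably second phase. Check when each candidate first rises, add 30 minutes if necessary, and choose one whose inhibition stays below 20% from then onward.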